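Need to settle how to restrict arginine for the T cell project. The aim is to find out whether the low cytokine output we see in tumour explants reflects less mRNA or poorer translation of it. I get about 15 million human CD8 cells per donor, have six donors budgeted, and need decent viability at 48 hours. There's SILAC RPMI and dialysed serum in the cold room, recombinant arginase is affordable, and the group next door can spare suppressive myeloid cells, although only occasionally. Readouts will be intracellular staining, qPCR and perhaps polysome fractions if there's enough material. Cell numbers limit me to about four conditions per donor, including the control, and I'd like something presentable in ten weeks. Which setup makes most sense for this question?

Use the SILAC RPMI with 10% dialysed serum and defined arginine. Restore lysine to about 0.22 mM, plus anything else your formulation omits. Arginase adds ornithine and urea, and myeloid cells suppress in several ways, so both are better as later confirmation.

Activate with CD3/CD28 and expand in complete medium with IL-2 for about a week, which boosts numbers and avoids simply blocking priming. Wash and culture for 48 hours in four conditions: 150 µM arginine as a roughly physiological control, 20 µM, 5 µM, and 5 µM with arginine restored at restimulation. Keep cells near one million per mL and replace medium daily. Pilot the doses on your first donor, raising the lowest if viability falls below about 80%.

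Restimulate for the final four to five hours in matching medium. Stain for IFN-γ and TNF with brefeldin A and a viability dye, and take RNA from parallel wells without brefeldin. Add a spike-in per cell, since reference genes may shift.

Less protein with preserved mRNA points to translation, but polysomes are the direct test, especially if both fall. Freeze lysates from 10 to 20 million control and restricted cells, then run fraction qPCR for three donors. If numbers fall short, a ten-minute puromycin pulse read by flow reports global translation. Three batches of two donors should fit ten weeks.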